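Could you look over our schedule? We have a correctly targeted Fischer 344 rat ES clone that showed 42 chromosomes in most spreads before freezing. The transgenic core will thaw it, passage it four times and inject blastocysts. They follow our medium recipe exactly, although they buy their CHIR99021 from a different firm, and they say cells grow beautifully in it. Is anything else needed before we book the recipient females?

Your counts came from cells grown in your own CHIR99021, so they describe that condition alone. Another firm's product, however similar its label, can double the aneuploid share or worse within three passages while cultures flourish. Send the core some of your inhibitor and one vial, keeping the rest frozen. Have them grow half in each product for four passages, then G-band about 55 metaphases per half. Use theirs only if it meets your injection standard and the confidence interval on the difference excludes an unacceptable decline. Otherwise, use yours with unexposed cells. Either way, karyotype again before injecting.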